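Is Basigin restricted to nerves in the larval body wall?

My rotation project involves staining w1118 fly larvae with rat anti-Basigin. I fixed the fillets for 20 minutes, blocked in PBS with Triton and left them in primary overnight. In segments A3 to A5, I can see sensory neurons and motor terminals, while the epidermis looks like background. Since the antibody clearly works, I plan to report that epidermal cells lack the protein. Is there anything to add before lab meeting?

Hold off on that conclusion. In tissue fixed first, this antibody can label neurons and motor terminals while missing epidermal Basigin entirely. Those structures cannot tell you whether it works in the epidermis.

Repeat with the order reversed. Put the primary on freshly opened, unfixed larvae for 15 minutes at room temperature, trying 1:100 in saline without detergent. After three 3-minute PBS rinses, go straight into 4% paraformaldehyde for 18 minutes. From there, use Tween-20 wherever you used Triton, with 0.3% as a first guess. The rat antibody reportedly needs Tween, but the live incubation is what brings out the epidermis.

Bring along some fixed-first fillets and some without primary, and keep the microscope settings constant. Look for outlined epidermal cells and label along parts of the dendrites, and adjust your dilution using the epidermal signal.

The evidence for this is qualitative, and antibodies can cluster proteins on live cells, so compare your pattern with a Basigin GFP trap. You also won't see intracellular protein this way.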